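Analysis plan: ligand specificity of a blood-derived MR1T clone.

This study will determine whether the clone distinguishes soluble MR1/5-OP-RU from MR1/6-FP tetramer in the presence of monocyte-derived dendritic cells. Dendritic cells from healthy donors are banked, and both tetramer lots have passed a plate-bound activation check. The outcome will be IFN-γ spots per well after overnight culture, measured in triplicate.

Control validation will precede any specificity claim. MR1/6-FP can stimulate at high concentrations with dendritic cells despite being inactive when immobilized, so assuming a flat control could exaggerate specificity. Because the evidence involves a single clone, we will establish onset and size locally.

Both tetramers will be tested in matched dilutions from 0.01 pM to the highest intended dose. Background will be each donor's dendritic cells plus clone without tetramer. Every 6-FP dose will be compared with this background, and the control will be plotted separately. If it rises without plateauing, we will report its departure from background instead of an EC50.

Agonist counts will be fitted to response = bottom + (top − bottom)/(1 + (EC50/dose)^h), where h is the slope. The primary comparison will use a dose giving a clear, unsaturated agonist response while 6-FP remains at background.

Any upturn will prompt plate-bound retesting, wells without dendritic cells, and anti-MR1 versus isotype antibody across doses. An upturn alone will not be reported as 6-FP agonism.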